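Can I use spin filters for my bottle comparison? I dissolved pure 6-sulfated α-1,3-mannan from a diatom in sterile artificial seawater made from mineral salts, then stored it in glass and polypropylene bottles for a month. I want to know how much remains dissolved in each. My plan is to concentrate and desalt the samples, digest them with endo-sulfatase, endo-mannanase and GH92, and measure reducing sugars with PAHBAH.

Yes, concentrate, desalt and digest as you planned. That route becomes unreliable with algal culture medium, where filters retain other secreted polymers along with the mannan. Active enzymes can fail completely on such a mixture, possibly because other sulfated glycans bind them. Exudate therefore needs anion exchange before a negative means anything.

Your bottles contain only pure mannan and mineral salts. There is no exudate to remove, so a column would just add work and lose material.

Use each enzyme in excess, at 0.01–0.1 mg/mL, in 10 mM MOPS at pH 7.5 with 0.5 M NaCl and sea salts to supply calcium. Keep PAHBAH as your readout. It responds to mannose-6-sulfate, the main product, so you do not need the extra exo-acting sulfatase that a free-mannose assay would require.

Subtract an undigested control from each reading and calibrate against digested pure mannan. Pass a freshly made solution through the same filters to account for handling losses, and correct for the concentration factor. You can then compare glass and polypropylene directly.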